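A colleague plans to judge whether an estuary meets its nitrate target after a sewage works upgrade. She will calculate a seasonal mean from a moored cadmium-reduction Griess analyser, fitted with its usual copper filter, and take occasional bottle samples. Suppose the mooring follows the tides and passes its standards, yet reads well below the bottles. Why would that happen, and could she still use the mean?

That mean could wrongly show the target being met. Copper filters cut estuarine readings by a fifth or more, sometimes removing most of the signal, while sparing tidal patterns and clean standards. This is established in one estuarine system and should be her first suspect.

The chemistry is unsettled: Cu(I) stabilised by thiols and chloride may destroy the diazonium intermediate, or copper may hinder nitrate reduction, or both.

The loss varies too much for a fixed correction. She should flag anything measured through copper, install an all-plastic intake and base her verdict on the new readings.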